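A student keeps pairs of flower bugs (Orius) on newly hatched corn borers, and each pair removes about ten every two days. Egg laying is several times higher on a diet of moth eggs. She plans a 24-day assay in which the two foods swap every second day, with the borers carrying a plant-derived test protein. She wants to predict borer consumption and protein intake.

Question 1. How many borers should she expect a pair to eat per borer period?

She should expect about three, from 0.3 × 10. The baseline of ten describes undernourished bugs. Those recently fed on eggs appear to live on reserves and largely ignore poor prey for two days, even with no other food available.

Question 2. How will protein intake compare with that on borers alone?

Six periods at three borers give 18, against 120 from twelve periods at ten. Intake is therefore about 15%, assuming borers are consumed equally completely. The schedule alone would suggest 50%, and could lead her to mistake low exposure for tolerance.

Question 3. How can she check the prediction?

The multiplier has a slim evidence base, so she should run both diets for several cycles with equal, surplus borer numbers. She counts survivors at each swap, notes bug deaths and corrects for losses in bug-free dishes. Dividing consumption per borer period under alternation by that on borers alone gives her own multiplier.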